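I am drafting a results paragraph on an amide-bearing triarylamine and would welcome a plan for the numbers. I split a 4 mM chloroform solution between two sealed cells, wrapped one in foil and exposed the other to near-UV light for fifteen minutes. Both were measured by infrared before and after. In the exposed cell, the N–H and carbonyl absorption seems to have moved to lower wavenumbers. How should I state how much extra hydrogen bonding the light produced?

The customary calculation counts all missing free N–H as bonded, but photo-oxidation removes that absorbance too. Radical cations seem to draw neutral neighbours into mixed-valence aggregates, so a few percent of radicals can add tens of points to apparent bonding. Taking away the radical percentage is no remedy.

First locate your new bands. Absorption near 3200 and 1566 cm⁻¹ points to oxidised species, whereas ordinary stacks appear near 3290 and 1655 cm⁻¹. A red shift alone cannot decide the matter. The assignments come mainly from kinetics, so check that your 1566 cm⁻¹ band rises with the 820 nm absorption and EPR signal.

Next evaluate α = 1 − A/(cℓε) from the 3433 cm⁻¹ area, total concentration, path length and integrated molar absorptivity of the neutral monomer. Count radicals promptly by EPR against TEMPO.

Then write: "Bonding was X% initially and at most Y% after exposure, with R% radicals." The true increase could be zero. To claim one, you need both stack bands to exceed those in the wrapped cell, kept equally warm, and supporting scattering data.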